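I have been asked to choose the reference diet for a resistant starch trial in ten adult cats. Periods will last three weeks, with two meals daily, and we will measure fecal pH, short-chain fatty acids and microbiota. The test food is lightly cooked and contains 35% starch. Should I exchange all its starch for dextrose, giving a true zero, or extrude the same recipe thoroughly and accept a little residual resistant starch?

The true zero is tempting, but getting it means filling a third of the bowl with a new ingredient. A substitute on that scale is a treatment in itself, and any harm it does shows up as a benefit of whatever it is compared with.

In dogs, about 45% dextrose can cause diarrhea, probably osmotic, along with higher fecal pH, lower fatty acids and a shifted microbiota. If my cats responded similarly, I would credit resistant starch with a gap opened by sick controls. That is only a suspicion for another species at a lower dose, and even the dog reports are mixed, so stool records will have to settle it.

I will take the extruded recipe, pilot it for tolerance and assay resistant starch in the finished foods. I will also ask for an intermediate level. Stool scores, fecal dry matter, intake and weight get examined before any fermentation data, and only diets that the cats tolerate will enter the comparison. The contrast may be small, since in dogs a fourfold spread in resistant starch can leave total fatty acids and microbiota nearly unchanged, but I will be able to interpret it.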